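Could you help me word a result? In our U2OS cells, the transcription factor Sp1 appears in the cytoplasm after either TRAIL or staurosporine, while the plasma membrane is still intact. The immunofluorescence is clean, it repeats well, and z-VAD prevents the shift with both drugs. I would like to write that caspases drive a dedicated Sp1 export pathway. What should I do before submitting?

That sentence could credit Sp1 with its own pathway when many proteins are escaping. Blocking caspases could also prevent general nuclear leakage, so z-VAD cannot settle it.

Stain the related nuclear factor Sp3 under TRAIL and under staurosporine, keeping cells, labeling and timing identical. Compare each protein's cytoplasmic share of total signal with untreated replicates. Wherever Sp3 leaves too, write that release is not specific to Sp1. Wherever Sp1 leaves alone, call it selective relative to Sp3. Test both drugs, because selectivity with one does not establish it for the other.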